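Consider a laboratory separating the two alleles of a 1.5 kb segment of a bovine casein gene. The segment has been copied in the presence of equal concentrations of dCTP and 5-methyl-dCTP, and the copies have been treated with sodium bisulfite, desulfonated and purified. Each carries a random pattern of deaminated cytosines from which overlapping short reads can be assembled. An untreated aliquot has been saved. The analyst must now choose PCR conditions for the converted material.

The choice of nucleotides depends on the length of the template and how it was converted. Molecules of about 10 kb that have passed through TET2 and APOBEC can amplify poorly unless 5-methyl-dCTP is present during the subsequent PCR. The casein copies were converted with bisulfite, for which no such requirement has been shown. At 1.5 kb, they also fall well below the ceiling of roughly 5 kb imposed by bisulfite damage. A conventional reaction is therefore appropriate.

Combine the purified DNA with a uracil-tolerant polymerase, its buffer, and the four standard dNTPs at 200 µM each. Add primers at 0.3 µM each, directed at sites that resist conversion or convert predictably. Follow the supplier's cycling recommendations for this product length, and stop as soon as there is enough DNA for library preparation.

After sequencing, verify that about half the cytosines have changed, and assemble reads that share a pattern. Reads from the untreated aliquot restore the original bases. A consensus of ten or more templates per allele then suppresses errors carried by individual copies.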